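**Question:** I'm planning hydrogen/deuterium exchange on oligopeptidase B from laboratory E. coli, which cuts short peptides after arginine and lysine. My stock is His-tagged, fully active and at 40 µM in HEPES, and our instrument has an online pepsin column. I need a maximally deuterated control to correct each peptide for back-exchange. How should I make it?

**Best answer:** Complete exchange usually takes hours in denaturant, so you would be trusting a harsh additive to keep a reactive sample quiet. Any activity that escapes has that whole period to alter the contents. Sediment microbiologists meet this when samples dosed with mercuric chloride, for uncertain reasons, keep turning substrate into carbon dioxide in storage.

Your additive would be guanidine, and the substrate would be the enzyme itself. Its relative prolyl oligopeptidase also prefers short peptides, yet can self-cleave in 6 M guanidine, probably as surviving enzyme digests unfolded neighbours. For yours this is only a suspicion, but it would cost you corrections for some peptides containing arginine or lysine.

I'd set up a pair of controls. Saturate one portion of folded enzyme with a tight-binding active-site inhibitor. A 13-fold molar excess for 30 minutes at 25 °C is a borrowed starting point, so assay the remaining activity. Add only solvent to the other, because a covalent inhibitor can hide the catalytic peptide.

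Incubate both for three hours at 25 °C in 6 M deuterated guanidine with reductant, matching your labelling reactions' deuterium fraction. Compare them with the undeuterated reference. Target-containing peptides lost only without inhibitor indicate self-cleavage, and their fully deuterated masses should come from the inhibited tube.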